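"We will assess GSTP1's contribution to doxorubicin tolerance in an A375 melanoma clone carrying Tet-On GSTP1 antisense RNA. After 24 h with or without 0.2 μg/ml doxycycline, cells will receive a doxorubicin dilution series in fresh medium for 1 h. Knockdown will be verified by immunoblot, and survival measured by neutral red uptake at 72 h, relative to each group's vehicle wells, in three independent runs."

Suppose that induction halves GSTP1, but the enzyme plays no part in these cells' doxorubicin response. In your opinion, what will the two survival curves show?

If GSTP1 plays no part in the response, the curves can separate only if something else about induction changes doxorubicin sensitivity. The main candidate is doxycycline itself, which can inhibit mitochondrial translation, alter metabolism and slow proliferation. Because doxorubicin kills partly through topoisomerase II in cycling cells, a substantial change in growth could shift the curve without involving GSTP1.

The exposure here is small, however. A concentration of 0.2 μg/ml is roughly 0.4 μM, whereas mitochondrial effects generally become appreciable at around 1 μg/ml and above, often over several days, and outright toxicity needs considerably more. The pretreatment lasts only 24 h, and the change to fresh medium leaves little doxycycline to interact with doxorubicin during the one-hour pulse. Any modest difference in cell number or neutral red uptake per cell is also divided out by normalizing each group to its own vehicle wells. To move the IC50 visibly, doxycycline would have to change the fraction of cells surviving the drug, which is unlikely at this dose.

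A second possibility is that the vehicle wells approach confluence by 72 h, compressing the upper part of the curves. Both groups begin with the same clone at essentially the same density, so this would affect them alike and would not open a gap between them.

The two survival curves should therefore be essentially superimposed, falling with increasing doxorubicin concentration and giving an IC50 ratio close to one, within the scatter between runs. The immunoblot will show about half as much GSTP1 in the induced cells, with no accompanying sensitization. An empty-vector line treated with doxycycline would be useful for attributing a shift if one appeared, but none is expected under the stated assumption.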